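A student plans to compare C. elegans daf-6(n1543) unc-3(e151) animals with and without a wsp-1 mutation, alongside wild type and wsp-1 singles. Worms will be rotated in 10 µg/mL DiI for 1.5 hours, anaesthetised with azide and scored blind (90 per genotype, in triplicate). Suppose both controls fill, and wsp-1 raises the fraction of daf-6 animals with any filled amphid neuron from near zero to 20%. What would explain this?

I start from what filling requires: DiI has to reach the sensory cilia through an open channel formed by the sheath and socket glia. In daf-6 mutants, the sheath compartment overexpands and the cilia become trapped away from the outside. Restored filling therefore suggests that some channels are open again.

Could the unc-3 marker be responsible? UNC-3 is a neuronal transcription factor that also acts in the amphid neuron ASI, so I wouldn't assume it is wholly inert. But both daf-6 strains carry it, so it can't by itself explain their difference. The score also counts any filled amphid neuron, and altering ASI would leave five other dye-filling pairs. To mislead here, unc-3 would have to block uptake across nearly all of them in a way that wsp-1 relieves. That seems very unlikely when daf-6 alone accounts for the defect.

I also wonder whether daf-6 could have been lost by recombination if the cross was followed only through the Unc phenotype. That would give nearly complete filling in a pure line, so 20% would require a still-segregating stock. Such a stock would contain brightly filled animals whose progeny mostly fill, whereas partial suppression should recur at about 20% whichever parent is picked. Routine genotyping settles this, and I see no particular reason to suspect it.

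My reading is that wsp-1 loss partially suppresses daf-6. WSP-1 is the worm WASP, which activates Arp2/3 to assemble branched actin, and it probably promotes the channel expansion that DAF-6 restrains. Reducing that drive lets at least one amphid stay open in about a fifth of animals, while normal filling in wsp-1 singles shows that an open channel can form without full WSP-1 activity. Confirming a glial site of action would take cell-specific rescue, and confirming the change in channel shape would take imaging.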